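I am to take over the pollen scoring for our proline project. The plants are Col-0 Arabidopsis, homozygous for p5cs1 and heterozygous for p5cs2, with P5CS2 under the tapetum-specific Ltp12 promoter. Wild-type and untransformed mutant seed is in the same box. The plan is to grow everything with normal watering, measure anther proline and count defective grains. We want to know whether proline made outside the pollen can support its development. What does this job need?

A rescue test means something only if the transgene delivers its product in the right place at the right time. I know one case in this very mutant where delivery fails. With 35S:P5CS2, young plants can be rich in proline while the later inflorescences are low. Those lines need 100 mM NaCl twice weekly from the onset of flowering, with controls treated alike, to bring floral proline to about the unstressed wild-type level. Even then their pollen isn't rescued.

My promoter is Ltp12, though. It drives P5CS2 in the tapetum, the nourishing layer next to the developing grains, and this construct raises anther proline and partly rescues pollen without salt. Normal watering already gives me an informative test, and salt would just be another variable to account for.

So the work is as follows.

1. I'll sow the transgenic lines, untransformed mutant and wild type together, mix their positions on the shelf and give them all plain water.
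2. I'll genotype the plants, because p5cs2 segregates. A sibling with two good copies of P5CS2 could look like a rescue. I'll confirm the transgene at the same time.
3. I'll collect anthers at matching stages and assay proline on the same basis for every genotype.
4. I'll stain mature pollen from several plants per line and score coded slides, dividing defective grains by total grains for each plant.
5. I'll compare each line with the untransformed mutant, using plants as replicates and wild type as the reference for healthy pollen.

I expect about half the untransformed mutant's grains to be defective, and a smaller share with the construct. Some remaining defects won't mean that my growing conditions were wrong, since partial rescue is what tapetal expression gives. Full rescue comes with expression in the pollen itself.

The plan stands as written, and I'll sow this week.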